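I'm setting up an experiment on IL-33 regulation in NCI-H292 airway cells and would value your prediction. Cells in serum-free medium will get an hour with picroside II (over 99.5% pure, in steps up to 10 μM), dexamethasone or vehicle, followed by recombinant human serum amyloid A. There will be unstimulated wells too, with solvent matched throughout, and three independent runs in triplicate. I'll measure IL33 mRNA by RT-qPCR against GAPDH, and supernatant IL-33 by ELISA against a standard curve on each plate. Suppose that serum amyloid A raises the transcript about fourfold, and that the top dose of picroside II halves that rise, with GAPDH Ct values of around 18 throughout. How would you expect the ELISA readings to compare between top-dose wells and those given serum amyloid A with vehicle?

Starting with the transcript, halving a fourfold induction leaves the top-dose wells at roughly two to two and a half times baseline. They should therefore make less new IL-33 than wells given serum amyloid A with vehicle, though still more than unstimulated cells.

IL-33 has no signal peptide, sits mainly in the nucleus and escapes readily from damaged cells, so I do wonder whether injury could be driving things. Dying cells could spill their stores and raise the ELISA reading even as the transcript fell, or heavy cell loss could leave fewer cells producing it. Either would need substantial toxicity specifically in the picroside II wells, since both groups receive the same serum amyloid A, solvent and serum-free medium.

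Is that likely? Ten micromolar is a modest concentration for this fairly polar glycoside, and its purity leaves little room for a toxic contaminant. Losing half the cells would also delay GAPDH by about one cycle if you carry equal fractions of each well through, and yours holds steady. That reassurance is weaker if you equalise RNA input, but IL33 is still falling relative to GAPDH, which simply having fewer cells would not cause. Nothing here points to toxicity, so I would read this as reduced induction.

The protein need not follow the message in exact proportion. The supernatant accumulates IL-33 over the whole incubation, some comes from stores made before treatment, and only a fraction of the cellular pool gets out. The absolute concentrations will probably be low, and I am more confident of the direction than the size of the change.

I would expect the top-dose wells to read lower than serum amyloid A with vehicle, falling partway back towards the unstimulated level.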